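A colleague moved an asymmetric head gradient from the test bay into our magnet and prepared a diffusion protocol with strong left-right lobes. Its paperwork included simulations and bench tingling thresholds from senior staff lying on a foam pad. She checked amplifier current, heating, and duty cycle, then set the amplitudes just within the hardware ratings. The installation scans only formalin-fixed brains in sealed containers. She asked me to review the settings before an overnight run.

Her settings can stand. Bench thresholds become a concern when living people enter such a coil, because the left-right axis can stimulate the face at much lower amplitudes in someone younger or inserted more deeply than the bench volunteers. That calls for direct scanner measurements with imaged positioning and representative ages. Here the bore holds fixed tissue, which has no functioning nerves. The hardware ratings and specimen heating are the relevant constraints, so I told her to start the run with the normal temperature monitoring.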